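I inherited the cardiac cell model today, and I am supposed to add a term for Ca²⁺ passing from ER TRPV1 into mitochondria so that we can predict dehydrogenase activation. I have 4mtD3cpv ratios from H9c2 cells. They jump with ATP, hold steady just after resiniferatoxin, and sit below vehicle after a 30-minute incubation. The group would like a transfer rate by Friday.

I could enter zero, but that might just encode the sensor's detection limit. ATP only shows that 4mtD3cpv sees large releases, while a leak opposed by SERCA may barely lift matrix Ca²⁺. Nor can I fit the late value, since an early rise can reverse by then.

I need fresh recordings with mito-R-GECO1, trading the ratio for sensitivity. I will allow up to 10 µM resiniferatoxin and compare the opening minutes with vehicle. Support for this swap is narrow, so I will check ER release and matrix pH before modeling anything.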